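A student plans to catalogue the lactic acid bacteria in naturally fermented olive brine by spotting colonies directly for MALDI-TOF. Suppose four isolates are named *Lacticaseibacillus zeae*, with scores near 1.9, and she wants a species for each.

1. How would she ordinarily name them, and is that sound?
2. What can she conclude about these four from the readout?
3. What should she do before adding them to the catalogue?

1. She would ordinarily take the top match, but that can be a close relative. In probiotic supplements spotted directly on a Microflex LT with stock Biotyper 3.1.66, some *L. rhamnosus* isolates read as *L. zeae* at 1.700–1.999, without *L. rhamnosus* among the best matches.

2. Such supplement isolates are probably *L. rhamnosus*. Whether brine isolates behave likewise is unsettled, so hers are unresolved.

3. She should use species-specific PCR, because 16S separates these species unreliably. She starts with the *L. rhamnosus* primers PrI/RhaII, takes negatives on to further DNA testing, and catalogues positives as *L. rhamnosus* after a second specific PCR.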